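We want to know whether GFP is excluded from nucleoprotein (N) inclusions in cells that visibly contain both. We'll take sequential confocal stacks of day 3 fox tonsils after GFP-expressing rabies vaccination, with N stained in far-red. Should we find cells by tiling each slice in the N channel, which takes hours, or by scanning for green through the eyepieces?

Bleed-through is unlikely with such widely separated dyes imaged sequentially. Searching by a reporter does select cells, though, and any label that fades can hide older cases. From day 2, some N-rich fox tonsil cells lack GFP, probably because it is lost sooner than N. A green search would therefore undercount infection in your slices.

But your question concerns only cells displaying both proteins. Those without GFP offer no green distribution to measure, and would be dropped even if you found them.

Use the eyepieces. Take both dim and bright green cells from several animals, image those with inclusions, and compare GFP intensity inside each inclusion with that in the adjacent cytoplasm.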